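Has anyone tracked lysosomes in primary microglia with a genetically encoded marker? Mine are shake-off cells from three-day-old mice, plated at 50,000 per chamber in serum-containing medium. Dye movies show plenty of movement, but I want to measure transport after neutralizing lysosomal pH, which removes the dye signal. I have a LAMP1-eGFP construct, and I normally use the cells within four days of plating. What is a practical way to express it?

Try single-stranded AAV-DJ, sometimes sold as AAV2/DJ, with a CBh promoter. You may hear that AAV needs a microglia-specific capsid and five to seven days, leaving mRNA as the only option for your schedule. That generalization misleads for neonatal mouse cells in serum, where this off-the-shelf capsid expresses small transgenes in a day or two. You needn't trim the cassette to make it self-complementary.

Seed onto collagen IV-coated glass in DMEM containing 10% FBS and 10 ng/mL CSF-1. Multiply your cell count by 5 × 10^4 genomes and divide by the titer. At 5 × 10^11 genomes/mL, that is 5 µL per chamber. Film 48 hours afterward, expecting low fluorescence that is similar between cells.

The evidence is narrow and other groups' experience is uneven, so test your construct at that dose and threefold either side. Count positive cells and choose the smallest dose that lets you follow lysosomes. The vector shouldn't detectably induce Nos2, Ptgs2 or Il1b, but verify this by qPCR alongside untreated and LPS controls.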